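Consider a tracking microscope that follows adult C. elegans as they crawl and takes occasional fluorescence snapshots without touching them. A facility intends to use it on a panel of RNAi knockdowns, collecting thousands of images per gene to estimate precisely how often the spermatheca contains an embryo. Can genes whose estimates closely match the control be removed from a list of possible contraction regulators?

Use the tracker to advance genes, and film ovulations in immobilized animals before removing any. The reason follows from what a snapshot samples.

Let embryos enter a spermatheca at rate r and remain for a mean time T. At steady state, with one embryo inside at a time, the occupied fraction is P = r × T. Longer residence raises P if entry is unchanged, so high occupancy is a useful signal.

Both r and T, however, belong to crawling animals. Define a second quantity in immobilized animals: F = failed transits / filmed transits. Nothing in the expression for P fixes F, and the two can disagree. Under gpb-2 RNAi in otherwise wild-type worms, occupancy looks normal while F is about one half, although mounted controls complete transit. More snapshots narrow the error on P without ever sampling the condition that defines F. The panel may contain several such genes or none, so F needs its own measurement.

1. Estimate P beside empty vector and plc-1 RNAi, expecting roughly 0.2 and 1. Advance genes with raised values.

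2. For the others, immobilize young adults on 5% agarose with 0.05 µm polystyrene beads. Capture one of the first three ovulations at one frame per second, until exit or a limit of 30 minutes.

3. Compare F with that of identically mounted controls. Report P and F together, describing an excess in F alone as a defect under immobilization.

4. Start on a small scale with empty vector, gpb-2 RNAi and a few genes with normal P. Split age-matched worms from each plate between the tracker and five to ten movies. If normal P accompanies failed transits while controls succeed, provisionally make two normal results the requirement for removal.

The facility should keep every gene with normal P and no measured F on its list, marked unresolved.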